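Drugs that neutralise a cell's acidic compartments are used to ask whether a virus needs that acidity. Left in throughout infection, such a drug can spare the final yield, although adding it abruptly during rapid replication cuts the yield sharply. Compensation by the cells is one possible explanation.

A rotating rod is meant to expose clumsy mice, but mutants with earlier sessions behind them can match normal animals, possibly because practice helps them more. In each case, previous exposure can make a real vulnerability disappear from view.

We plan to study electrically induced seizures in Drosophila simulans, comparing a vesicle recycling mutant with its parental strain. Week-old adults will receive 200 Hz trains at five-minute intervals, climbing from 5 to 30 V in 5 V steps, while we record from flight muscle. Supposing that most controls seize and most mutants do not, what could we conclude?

Every negative score would come from an animal challenged six times over. The opening trains, like the early hours of drug or the first rod sessions, might change the subject before the real test. If they changed mutants more, we would overestimate the mutant threshold.

In D. melanogaster, weak trains can apparently protect against later seizures, across five-minute rests and unequally between genotypes. In D. simulans this is only a suspicion, but until it is checked we could claim only fewer seizures on this schedule.

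1. Find typical responder thresholds in a pilot, and choose a start comfortably above them, such as 20 V for thresholds near 12 V.
2. Randomise fresh flies of each strain to the low or high start, with the same rests and final voltage.
3. Verify giant fiber responses in non-responders.
4. Compare the fractions seizing within each arm. True baseline resistance should persist from the high start.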